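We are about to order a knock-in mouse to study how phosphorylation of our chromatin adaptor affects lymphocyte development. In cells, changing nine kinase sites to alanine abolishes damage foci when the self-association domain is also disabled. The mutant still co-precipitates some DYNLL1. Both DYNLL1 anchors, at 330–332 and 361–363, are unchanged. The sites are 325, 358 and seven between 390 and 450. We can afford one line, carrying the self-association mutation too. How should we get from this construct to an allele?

A loss of foci like yours can arise in two ways, because each alanine removes both a phosphate acceptor and a side chain that a partner may touch. DYNLL1 grips residues upstream of its anchor, which puts 325 and 358 at risk. Two slightly weakened motifs can still precipitate DYNLL1 yet fail once self-association is gone. Your mouse could therefore model poor binding.

Settle the allele in cells first.

1. Preserve 325–334 and 356–365, and mutate only the seven distant sites.
2. Separately mutate 325, 358 and the pair.
3. With self-association disabled, compare foci and binding against the parent and an anchor-disabled control, before and after damage.

If the seven-site mutant loses foci but binds normally, it is your candidate allele. If it forms foci, and the pair lowers both foci and binding, postpone the order. Evidence for this flanking effect comes from one protein pair, so compare your own unphosphorylated wild-type and mutant fragments in vitro. Weaker binding there cannot be due to missing phosphate.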